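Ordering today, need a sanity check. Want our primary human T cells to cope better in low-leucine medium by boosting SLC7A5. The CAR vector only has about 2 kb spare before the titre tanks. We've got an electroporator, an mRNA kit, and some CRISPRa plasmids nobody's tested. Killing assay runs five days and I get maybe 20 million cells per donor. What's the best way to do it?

I'd put SLC7A5 in the CAR vector, after the CAR and a P2A. It adds about 1.6 kb in total, so it fits, and every CAR-positive cell should express it throughout the assay. mRNA usually fades within two to four days, and untested CRISPRa plasmids would cost you time and cells.

Order the codon-optimised human coding sequence, in frame with the CAR's stop codon removed, and keep CAR alone as your control. Its partner SLC3A2 won't fit, but activated T cells probably make enough. Also get leucine-free medium, dialysed serum and the inhibitor JPH203.

For the first run:

- Activate 1 to 2 million cells per construct with CD3/CD28, keep an untransduced group, and freeze the rest.
- Titre the new virus alongside the old. Assuming lentivirus, transduce at 24 hours at an MOI of 3 to 5, then expand for 8 to 10 days in about 100 IU/mL IL-2.
- Check surface CAR and confirm increased transport. Kynurenine uptake by flow needs few cells (200 µM, four minutes, 37°C, Pacific Blue channel), with JPH203 as the specificity control.
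- Titrate leucine from about 5 to 100 µM against complete medium, and choose a level that roughly halves control CAR T cell expansion.
- Compare killing at matched CAR-positive numbers, eventually in at least three donors. Include tumour-only wells at each leucine level, since starvation slows the targets too.

If titre tanks, concentrate the virus or co-transduce a separate, marked SLC7A5 vector. If expression rises but uptake barely follows, the added SLC7A5 might be competing with other transporters for SLC3A2, which you can test by adding SLC3A2 to that second vector.

The mRNA kit is useful for a quick uptake pilot while you clone, so add a T7 template to today's order. Electroporate roughly 1 to 2 µg of capped, tailed mRNA per million activated cells and read uptake the next day.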